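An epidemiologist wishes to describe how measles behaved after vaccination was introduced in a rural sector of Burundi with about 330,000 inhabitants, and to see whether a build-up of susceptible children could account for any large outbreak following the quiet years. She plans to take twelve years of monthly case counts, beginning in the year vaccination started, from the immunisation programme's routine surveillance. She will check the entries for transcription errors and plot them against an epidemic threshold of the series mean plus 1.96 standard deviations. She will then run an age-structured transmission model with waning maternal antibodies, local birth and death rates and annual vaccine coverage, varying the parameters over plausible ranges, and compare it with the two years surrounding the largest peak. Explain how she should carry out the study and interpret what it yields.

Routine surveillance captures only a fraction of measles cases, and that fraction may change over twelve years. Could this create the peak? A large measles epidemic raises monthly counts severalfold and then subsides within months. Reporting would have to multiply and collapse on the same schedule to imitate it, whereas added clinics or changing diligence usually produce steps or slow drift. These could blur the size of the long-term decline, but are unlikely to create a major epidemic wave.

She should therefore clean and plot the series as planned, marking months above the threshold and showing annual coverage alongside. She should then run the model from the start of vaccination, track susceptible children by age, and compare the timing and shape of its outbreak with the two years around the peak, scaling infections to reported cases.

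Rough arithmetic shows what to expect. At about 45 births per 1,000, the sector adds 15,000 children annually. With, say, 60% coverage and 85% vaccine effectiveness, about 7,000 remain unprotected each year. While transmission is low, many escape infection, so a few quiet years can leave a pool of perhaps 20,000.

If the model reproduces a lull followed by a large outbreak across plausible parameters, she can conclude that accumulating susceptibles are sufficient to account for it. This is a post-honeymoon epidemic, typically with cases shifted towards older children, and it calls for higher coverage and catch-up vaccination.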